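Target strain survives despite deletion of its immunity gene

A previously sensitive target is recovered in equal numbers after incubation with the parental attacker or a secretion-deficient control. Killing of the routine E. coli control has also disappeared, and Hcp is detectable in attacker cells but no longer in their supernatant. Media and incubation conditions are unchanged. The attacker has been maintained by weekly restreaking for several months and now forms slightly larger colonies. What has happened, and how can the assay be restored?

Your attacker has most likely picked up a mutation that disables type VI secretion during passaging. Hcp is made but not exported, and E. coli killing has gone too, so the target's survival says nothing about its immunity. The larger colonies fit takeover by a faster-growing structural or regulatory mutant.

1. Streak the earliest frozen stock and test three or four colonies alongside the current attacker and the secretion-deficient control. Restored E. coli killing and supernatant Hcp confirm that the working line has changed. Blot for a cytoplasmic protein such as RpoB to exclude lysis.
2. Repeat the target competition with a verified clone, ideally including a target complemented with the immunity gene.
3. If there is no early stock, screen 20 to 50 colonies from your oldest plates, favouring smaller ones. Spot each with Lac-positive E. coli on X-gal agar with IPTG. Provided the attacker is Lac-negative, killers leave paler spots.
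4. If none kills, request the strain again, or sequence it against its reference and repair the mutation. Check regulators as well as the secretion cluster, including gacS and gacA if it is a pseudomonad.

Freeze several vials of the verified clone in 15 to 20% glycerol at −80 °C, and start each week's plate from frozen stock. Also retest any mutants built from the passaged line, since they may have inherited the defect.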